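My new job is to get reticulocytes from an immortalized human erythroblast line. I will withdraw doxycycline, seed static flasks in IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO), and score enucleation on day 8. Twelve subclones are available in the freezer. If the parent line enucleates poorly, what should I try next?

Screening the subclones is tempting, but I notice that I would be changing the cells twelve times and their surroundings never. A search like that can't detect an obstacle that lies in the surroundings. Every candidate may disappoint, and the failure gets recorded against the candidates.

All mine would sit in IMDM. With primary human erythroblasts, this base limits day 8 enucleation to about 20–30% despite 10% plasma, while human plasma-like medium (HPLM) gives over 50% and more cells. The components responsible haven't been identified, and the benefit is unproven in immortalized lines, which may have defects of their own. Still, I might discard a usable line because of its medium.

So my next experiment will ask whether the base itself is limiting. I'll divide three independent cultures of the parent between IMDM and HPLM, keeping density, supplements and doxycycline withdrawal identical, and feeding on days 3 and 6. Alongside, I'll try HPLM with just 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which suffices for primary cells. I'll compare viable enucleated cells per cell seeded, and confirm them on cytospins. If the base matters, the matched HPLM arm should come out ahead, and I'll screen any subclones in HPLM.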